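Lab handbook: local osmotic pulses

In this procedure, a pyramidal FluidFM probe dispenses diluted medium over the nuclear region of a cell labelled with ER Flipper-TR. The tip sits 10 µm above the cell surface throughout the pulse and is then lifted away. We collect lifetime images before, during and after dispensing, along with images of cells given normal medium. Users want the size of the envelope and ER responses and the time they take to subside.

When a pyramid is pulled out of a deeply indented nucleus, it appears to stress the membranes again, and the resulting lifetime rise must not be fitted as relaxation. In this procedure the tip never touches the cell, so that source of stress is absent. Use the standard pulse and recovery analysis.

1. Draw separate envelope and ER masks, because the two regions may respond differently.
2. Fit a two-exponential reconvolution with the short component fixed within each image. Keep the long component, which serves as the tension readout.
3. Subtract each cell's starting lifetime from its later values, since resting values vary between cells. The largest change gives the response size.
4. Subtract the corresponding change in cells given normal medium, to allow for flow and drift.
5. Time recovery from the end of dispensing, when the stimulus starts to clear. Report how long the response takes to halve, with no separate term for lifting the probe.
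6. Record results as lifetime changes, because the dye senses lipid packing and reports tension only indirectly.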